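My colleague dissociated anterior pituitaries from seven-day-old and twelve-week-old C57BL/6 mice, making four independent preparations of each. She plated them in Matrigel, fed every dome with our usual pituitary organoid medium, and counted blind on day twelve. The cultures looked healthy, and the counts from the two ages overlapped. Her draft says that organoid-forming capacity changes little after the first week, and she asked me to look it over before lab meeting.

The counting is sound, but the conclusion needs another experiment. Our medium was optimized for adult glands, and its rich mixture of factors suppresses neonatal outgrowth. Feeding it to both ages favors a finding of no difference. A leaner recipe should raise pup yield by an order of magnitude or more while leaving adult yield about where it is. I recommended these steps.

1. Make reduced medium from our supplemented serum-free DMEM/F12 with RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at our current doses. Neonatal cells need all four.
2. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.
3. Make at least three fresh, independent preparations per age, and stain a sample of each for its SOX2-positive fraction.
4. Plate every preparation in both reduced and complete medium at 10,000 cells per dome. Feed and count all four conditions on one schedule, before passaging.
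5. Compare ages within each medium, treating reduced medium as primary. Test the age-by-medium interaction by two-way ANOVA with medium matched within preparation.
6. Report organoids per cell seeded and organoids ÷ (cells seeded × SOX2-positive fraction), since pups start with a severalfold higher share of stem cells.
7. Check that pup yield rises and adult yield holds, because an adult decline would exaggerate the gap. Confirm that the organoids express SOX2 and lack pituitary hormones.
8. If that pattern fails, drop each factor in turn and express counts relative to complete medium, watching for gains and losses. Keep the factors whose removal lowers yield, then test that combination at both ages, since single omissions can miss redundancy.

I added that the recipe has limited independent support, so her paired cultures are the real check. Any fold difference she reports should be described as approximate and specific to its medium.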